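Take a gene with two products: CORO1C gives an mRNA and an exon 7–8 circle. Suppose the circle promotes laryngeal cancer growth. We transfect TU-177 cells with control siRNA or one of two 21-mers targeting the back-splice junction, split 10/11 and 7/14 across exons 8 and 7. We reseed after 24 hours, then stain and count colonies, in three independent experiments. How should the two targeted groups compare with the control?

I first want to know whether the knockdown lasts long enough. Colonies take roughly 10–14 days to form, whereas siRNA in dividing cells works well for roughly four to seven. With a doubling time of around a day or a little more, that covers perhaps three to five of the six or so doublings needed to reach 50 cells. The circle's natural stability is little protection, because Argonaute cuts it directly, and depletion should be well under way at reseeding. Recovery will soften the effect, but losing even two early doublings leaves a colony four times smaller, and cells that die early never return.

Next I wonder whether the linear mRNA is hit too. The 10/11 design offers it only about half a matching site on either side, which is too little for efficient cleavage. The 7/14 design offers 14 contiguous bases in exon 7, spanning the guide's seed and cleavage position, so some linear knockdown is possible. Still, that partial site should be a poorer substrate than the full junction. To reverse the result, linear loss would have to promote growth enough to outweigh circle loss, which seems unlikely for an actin regulator associated with tumour progression. It would more plausibly exaggerate the reduction, and measuring both RNAs at about 48 hours would check that attribution.

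I therefore expect both targeted groups to form fewer, and probably smaller, colonies than the control. The two reductions need not be equal, and the splits alone do not tell me which will be larger.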